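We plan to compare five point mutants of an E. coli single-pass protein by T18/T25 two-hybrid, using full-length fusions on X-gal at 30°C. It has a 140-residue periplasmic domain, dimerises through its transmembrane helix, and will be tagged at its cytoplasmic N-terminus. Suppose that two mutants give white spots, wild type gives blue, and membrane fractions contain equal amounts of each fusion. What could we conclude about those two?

Comparing mutants in an anchored construct does raise the question of whether the test is too easy to pass. When a little association gives full colour, partial losses vanish. With a periplasmic interface such as MreC's, full-length mutants can stay blue, possibly through membrane crowding or bridging partners, and the answer is to test the isolated domain in the cytoplasm.

That depends on the anchor being an outside aid to the contact under study. Your helix is the contact itself, so deleting it would remove what you want to measure.

Full-length fusions are therefore the right constructs, and you can read the white spots in the ordinary way. With normal amounts in the membrane, those two mutations weaken the association or change its geometry. Run the plates as planned and report them on that basis.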